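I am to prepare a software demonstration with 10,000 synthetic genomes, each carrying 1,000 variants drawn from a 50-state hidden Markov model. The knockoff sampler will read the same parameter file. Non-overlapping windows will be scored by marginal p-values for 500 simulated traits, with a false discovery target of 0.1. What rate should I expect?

Scores that soak up neighbouring effects make me ask whether the controls preserve the dependence in the data. If they lose some, null candidates can win unfairly. On realistic sequence data, this probably explains why 50-state knockoffs with marginal scores can overshoot for both common and rare variants, where sequential regression knockoffs don't. There I would need to validate the pairing.

But that requires a gap between model and data, and my genomes come from the very distribution that the sampler uses. The knockoffs are exact, so the standard guarantee covers marginal scores too. I expect an average false fraction of 0.1 or less, within simulation noise, and will keep the hidden Markov model sampler.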